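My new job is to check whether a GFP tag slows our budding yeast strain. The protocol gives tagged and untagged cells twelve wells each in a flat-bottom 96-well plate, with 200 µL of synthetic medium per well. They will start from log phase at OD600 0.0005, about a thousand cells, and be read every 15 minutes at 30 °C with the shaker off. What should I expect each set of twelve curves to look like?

The square root of a thousand is about 32, so starting numbers should vary by around 3%. But to turn that into a prediction about curves, I have to assume that the instrument responds to the whole population. It actually probes one region of a sample that never gets stirred. Anything that accumulates in a few fixed places will be overrepresented in some such regions and underrepresented in others, even when the totals are equal.

My founders will drop to the floor, and their daughters will stay beside them. That leaves separate microcolonies, laid out differently beneath the beam in every well. I should therefore expect two loose bundles of curves, and I can't calculate how loose from the cell count. The readings should also run low, since light passes through the bare areas. A small cost of the tag could disappear where the bundles overlap, and I'd wrongly report it as harmless.

If I want curves that lie on top of one another, I need a confluent lawn. I'll revise the start to about OD600 0.01, twenty times higher, working from the bench spectrophotometer. The 200 µL stays, and so does the still plate. As the threshold may differ on our reader, I'll first run the untagged strain at 0.0025, 0.005, 0.01 and 0.02, in four wells each. After a day I'll check underneath, and choose the thinnest start that gives both a smooth layer and superimposed curves.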